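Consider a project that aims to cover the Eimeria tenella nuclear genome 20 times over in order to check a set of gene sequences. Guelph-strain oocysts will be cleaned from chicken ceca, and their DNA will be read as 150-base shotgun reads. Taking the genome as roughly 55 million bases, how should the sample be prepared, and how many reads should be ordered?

A library samples whatever DNA reaches the extract. If the oocysts contain parasite nuclear DNA of mass P, lysis releases a fraction b, and other DNA contributes mass F, then the useful share is approximately

f = bP / (bP + F).

For N reads of length L and a genome of size G, depth is

D = NLf / G.

Assuming f = 1 suggests about 7.3 million reads. The real requirement is 7.3 million divided by f. Total yield measures only bP + F, and fresh cecal oocysts can give a large yield with a very small f.

Storage raises f. At equal sequencing effort, depth just after sporulation can be about a tenth of that at five weeks, and depth at harvest is lower still. Early extraction can thus multiply the reads required by ten or more.

Replication, which raises P, can account for the gain during sporulation. Afterward, F might fall as foreign DNA decays, or b might rise as oocysts weaken. The equation permits both, and whether cleaning or lysis can substitute for time is unresolved. The procedure therefore rests on time.

1. Suspend cleaned oocysts in 2% w/v potassium dichromate and agitate at 21 °C.
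2. Continue for about five weeks. Stopping near day 16 leaves roughly two-thirds of the depth.
3. Wash, disrupt and extract. One adequate option is 0.5 mm glass beads for three 30-second bursts at 6000 rpm.
4. Order 7.3 million / f reads, allowing that f may remain below one-half.

The same ratio supplies an early exit. Bleach one of two equal sporulated aliquots, wash and bead-beat both, and estimate f as single-copy nuclear qPCR copies × 0.06 pg / total DNA mass. This measures readiness without revealing the mechanism. If either extract is mostly parasite, process the batch that way now. Otherwise, complete the five weeks.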